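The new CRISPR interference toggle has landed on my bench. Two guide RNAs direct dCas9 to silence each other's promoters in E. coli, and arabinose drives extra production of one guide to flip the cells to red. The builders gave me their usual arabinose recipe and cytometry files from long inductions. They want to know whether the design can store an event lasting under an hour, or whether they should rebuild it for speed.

Before anyone rebuilds, I need to separate a slow circuit from a weak push. The recipe was chosen for long inductions, where guide RNA has hours to act. More arabinose might silence the opposing side sooner. In protein repressor toggles, a fivefold increase can bring hours down to around thirty minutes, though dCas9 could impose its own limit here. Only changing the dose will tell me.

I'll lay out a plate with 1, 2.5, 5 and 10 times the recipe down the rows, and 15, 30 and 60 minutes plus the usual induction across the columns. I'll monitor growth, wash twice, allow several doublings and score red cells against an uninduced gate. A version missing the feedback guide should lose its colour.

For each row I'll note the first duration giving the fraction the builders need, along with time since washout. If the top row is still improving and healthy, I'll go higher. I'll also ask how strong their real event is, because success with concentrated arabinose won't help them record a trace.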